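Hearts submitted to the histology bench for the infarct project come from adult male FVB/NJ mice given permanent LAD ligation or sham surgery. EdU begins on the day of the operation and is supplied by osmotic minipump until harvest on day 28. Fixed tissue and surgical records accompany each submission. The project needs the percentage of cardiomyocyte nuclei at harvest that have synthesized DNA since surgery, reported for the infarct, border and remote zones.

Score these hearts as submitted. Timing causes an underestimate when brief injections are confined to the first week, because cardiomyocyte DNA synthesis in this model peaks at roughly days 12–15. Here the pump supplies label throughout the four weeks of interest, so replication is recorded whenever it occurs. No rescheduled cohort is needed.

1. Review the pump records and confirm that interstitial cells in the scar are labeled when you image. These are the routine checks that EdU reached the tissue.
2. Collect five sections spaced 500 µm apart, working from the ligature toward the apex. Several levels are needed because infarct shape varies along the ventricle.
3. Hybridize a Tnnt2 intronic RNAscope probe, preferably with 20 probe pairs, and then run the EdU reaction. Four weeks of exposure labels many interstitial nuclei, which a cytoplasmic muscle stain could cause you to miscount.
4. Draw the three zones before viewing the EdU channel, so that the signal cannot influence the boundaries. Include surviving muscle inside the scar, where labeling tends to be highest.
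5. Compute 100 × nuclei positive for both signals / all probe-positive nuclei in each zone. Pooling zones would let the large remote region obscure a local response.
6. Set the sampling area in advance to cover several thousand cardiomyocyte nuclei where tissue allows, because positives are uncommon. With k positives, relative counting error is approximately 1/√k, so 25 gives about 20%.
7. Compare ligated and sham groups with the mouse as the replicate, since sections from one heart are related. Shams supply the background accumulated over the same period.
8. Report the result as cumulative labeling over days 0–28. It may exceed values from four daily injections because exposure is longer. Call it DNA synthesis, as cardiomyocytes can copy their genomes without dividing.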